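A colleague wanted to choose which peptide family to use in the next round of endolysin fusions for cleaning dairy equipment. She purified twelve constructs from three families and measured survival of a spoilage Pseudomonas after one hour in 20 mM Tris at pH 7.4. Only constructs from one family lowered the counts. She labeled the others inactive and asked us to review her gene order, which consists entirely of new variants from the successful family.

The order should wait, because it depends on negatives obtained in just one condition. A fusion that leaves cells unharmed in Tris at pH 7.4 can reduce them by orders of magnitude in HEPES at the same pH, or in Tris at pH 8.0. She may simply have selected the family that works fastest in her buffer. How often this happens is not well known, but she can check with the proteins she already has.

First, and most importantly, she should run all twelve in 20 mM Tris and 20 mM HEPES, with each buffer at pH 7.4 and 8.0. One representative per family will not do, since related constructs can prefer different conditions. Spare protein can go toward pH 6.0, pH 9.0 and water. She should set pH at the incubation temperature, as warming lowers Tris by roughly 0.03 units per degree.

Second, every condition needs about a million washed CFU/mL and a companion tube receiving an equal volume of storage buffer, with salt carryover kept low. She should incubate at 37°C if her isolate tolerates it, then neutralize and plate at 0, 1, 3, 6 and 12 hours.

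Third, she should score each tube against its companion at the same time point as log10(control CFU/treated CFU). Blank plates take the detection limit, and conditions with dying controls are set aside.

Fourth, promising constructs need a dose series, say 2.5 to 40 µM, in their best usable condition, because more enzyme sometimes kills less. Each newly found activity should clear a preset one-log bar in three independent cultures before being labeled conditionally active.

Finally, she should rank the families on the complete, shared set of conditions and challenge the leaders with the dairy's salts, milk residue, temperatures, contact times and strains. Constructs that never kill can go, with their test conditions recorded. Those results should determine which genes she buys.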